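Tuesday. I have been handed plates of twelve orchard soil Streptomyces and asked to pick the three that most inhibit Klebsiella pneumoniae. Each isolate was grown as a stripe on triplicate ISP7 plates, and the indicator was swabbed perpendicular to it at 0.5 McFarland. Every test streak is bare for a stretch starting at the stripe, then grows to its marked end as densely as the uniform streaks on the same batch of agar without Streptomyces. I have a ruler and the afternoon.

A hurried list of gap widths would underrate any isolate that let the indicator grow close by while suppressing it farther out. That is the paradoxical zone, and Klebsiella against Streptomyces on ISP7 is a combination known to show it. It matters when a streak thins or disappears again beyond its first growth, because the ruler has stopped before reaching that inhibition.

Is that happening here? Each of these streaks has one bare stretch, which begins at the producer, and everything after it matches the producer-free plates. The inoculum was standardized and swabbed, and the controls are uniform, so I can trust that comparison. The gap contains all the visible inhibition, and the ordinary measurement will do.

My steps for this afternoon are as follows.

1. I will list the plates by isolate and replicate, noting the medium and incubation conditions.
2. I will lay the ruler along the middle of each indicator streak, with zero at the edge of the Streptomyces growth. Starting from the center of the stripe would favor isolates that simply spread more.
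3. I will read the distance to the start of indicator growth to the nearest millimeter, using the same lighting throughout.
4. For each isolate, I will add the three gaps and divide by three, then write the range beside that mean.
5. I will sort by mean gap and choose the top three. If third and fourth place differ by less than the scatter among their replicates, I will report them as a close call.

The table will say that the ranking applies to this indicator on ISP7 under our conditions. Gap width also depends on how much compound is made and how well it diffuses, so I will label the column as inhibition distance. These plates need no additional scoring or repeat run, and I can send the shortlist today.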